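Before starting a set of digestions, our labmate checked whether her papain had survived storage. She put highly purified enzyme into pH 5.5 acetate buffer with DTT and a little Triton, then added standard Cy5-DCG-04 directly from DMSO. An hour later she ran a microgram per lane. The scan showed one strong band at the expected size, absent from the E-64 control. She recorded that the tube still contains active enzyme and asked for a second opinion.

Her conclusion stands. The standard probe is an ethyl ester, which causes trouble when scarce proteases must be found among the many other proteins of a detergent extract. Nonspecific bands can dominate there, and an hour of prior hydrolysis in 10 mM NaOH and 10% DMSO can help. Her tube holds a single, abundant protein, so there is no crowd of bystanders to label, and E-64 shows that the signal depends on the active site. She can keep using the probe directly and go on to her digestions.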